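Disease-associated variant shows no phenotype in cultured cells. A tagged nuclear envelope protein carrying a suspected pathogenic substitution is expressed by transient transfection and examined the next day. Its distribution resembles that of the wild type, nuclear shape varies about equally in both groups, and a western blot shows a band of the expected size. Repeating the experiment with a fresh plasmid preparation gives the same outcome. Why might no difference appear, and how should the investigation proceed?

Most likely, endogenous protein is masking the defect, for example by carrying the mutant into normal complexes. Overexpression can also distort nuclei in both groups, and one day may be too short for a phenotype to develop.

1. Start by depleting the endogenous protein and expressing siRNA-resistant constructs, alongside a known pathogenic variant. Compare matched, low-expressing cells blind at 72 hours. A difference only after depletion indicates masking.
2. Test function, since localization can stay normal. Try detergent and salt extraction, FRAP or partner binding.
3. Apply stretch or confinement, ideally in the affected cell type, because some defects only appear under load.

If these are negative, compare a knock-in or patient cells with isogenic controls, and revisit segregation and population frequency, as the variant may be benign.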